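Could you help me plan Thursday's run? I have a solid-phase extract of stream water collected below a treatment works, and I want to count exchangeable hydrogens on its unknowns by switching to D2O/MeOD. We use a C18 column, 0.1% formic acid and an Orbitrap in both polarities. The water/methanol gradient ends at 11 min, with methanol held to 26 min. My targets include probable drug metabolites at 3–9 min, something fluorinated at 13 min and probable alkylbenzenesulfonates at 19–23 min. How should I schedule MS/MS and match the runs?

Deuterated eluents leave most gradient peaks nearly in place, but they can bring surfactants out of the methanol hold up to about 10 min early. Those with a polar head and long apolar tail tend to bunch into sharper peaks near the gradient's end, so windows centred on 19–23 min could miss your whole series.

First, divide the targets by structure and elution region. Give the metabolites about ±0.4 min initially. For every hold target, including the fluorinated one, open acquisition and matching at 9 min and close them after the normal retention time. Expect the sulfonates most likely at 11–14 min. The fluorinated compound may move less, and some late peaks will not move at all.

Second, work out precursors for each plausible number n of hydrogens on O, N or S. Relative to the ordinary ions, [M+D]⁺ is heavier by (n+1) × 1.00628 and [M−D]⁻ by (n−1) × 1.00628. Set isolation to about 1 m/z. Keep enough resolution to distinguish a single deuterium shift from carbon-13, which is 0.0029 Da lower.

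Third, load them as an inclusion list and record full scans throughout. Plan on losing about half your signal on average. Faint negative ions may disappear, while the compressed late peaks may gain height.

Fourth, inject a standard mixture containing late surfactants under both conditions. Plot deuterated retention against normal retention, then trim the two regions' windows independently. Please don't skip this, as the large shifts have been seen in just one laboratory on one column type, and their direction and size need checking on yours.

Finally, require accurate mass, corresponding fragments and a consistent pattern across homologues for each match. A fragment can collect deuterium in the collision cell even from an unlabelled precursor, so base the count on the precursor. Should a late target fail to appear, go back through the earlier full scans before adding run time.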